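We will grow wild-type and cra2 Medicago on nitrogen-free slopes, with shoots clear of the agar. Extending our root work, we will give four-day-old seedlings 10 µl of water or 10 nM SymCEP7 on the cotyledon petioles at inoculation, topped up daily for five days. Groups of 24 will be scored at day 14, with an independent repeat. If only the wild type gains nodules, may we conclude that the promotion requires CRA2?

Whenever a project switches delivery route, I check whether the old regime came along, because a dose suited to poor access may overshoot when access improves. That probably underlies SymCEP7's behaviour: the 1 µM that works on roots inhibits nodulation from petioles, and would leave you no promotion to study.

Your 10 nM, however, is within the shoot's promoting range of 10 pM to 10 nM, in the species and conditions where that range applies. Starting at inoculation also works for shoots, without the two-day pretreatment that roots require. A clear difference between the genotypes' responses would therefore support your conclusion. Proceed with the dose and schedule as written.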